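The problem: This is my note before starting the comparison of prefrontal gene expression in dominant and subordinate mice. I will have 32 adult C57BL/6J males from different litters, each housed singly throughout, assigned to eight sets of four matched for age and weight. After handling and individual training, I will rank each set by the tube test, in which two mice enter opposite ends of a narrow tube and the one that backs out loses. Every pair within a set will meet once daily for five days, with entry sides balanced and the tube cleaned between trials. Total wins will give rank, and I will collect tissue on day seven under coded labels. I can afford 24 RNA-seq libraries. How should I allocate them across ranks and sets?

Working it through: The arithmetic offers six complete sets or three ranks from all eight. Since sets provide my replication, I lean toward eight, but either choice assumes that rank means what I want it to mean.

Size, side preference and lingering odor could decide tube contests, but matching, balancing and cleaning deal with those. Training reduces fear of the apparatus, and coded labels protect the tissue work.

What about the housing? These males live alone throughout. A set is four animals grouped on paper, whose whole shared life is a few brief meetings in a tube. As I understand the test, its standing as a dominance measure comes from reading out relationships established among cagemates. My mice have no such relationships, and none spends its days being subordinate to another. Total wins will still produce an ordering, whether or not a hierarchy exists.

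Would stable, transitive results rescue it? Not by themselves, because steady differences in anxiety or willingness to reverse would give the same pattern, and early wins can reinforce themselves. I might find real expression differences, but they could reflect temperament or repeated winning in isolated males. No allocation of libraries would turn that into evidence about living at a social rank.

So the sets need to live together. Unfamiliar adult males, particularly after isolation, may fight badly, which risks both their welfare and an expression signal driven by wounds. Since I have not started, I can obtain the males young and form the groups of four at weaning, then test them as adults. I should also require that ranks hold over the final test days, because a win total can conceal an unsettled cage.

I am confident that the housing has to change before any sequencing is worthwhile for this question. With co-housed sets, I will sequence the top, the bottom and one randomly chosen middle mouse from each of eight cages, with top versus bottom within cage as the main comparison. Libraries freed by an unstable cage will go to the remaining middle mice in stable ones.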